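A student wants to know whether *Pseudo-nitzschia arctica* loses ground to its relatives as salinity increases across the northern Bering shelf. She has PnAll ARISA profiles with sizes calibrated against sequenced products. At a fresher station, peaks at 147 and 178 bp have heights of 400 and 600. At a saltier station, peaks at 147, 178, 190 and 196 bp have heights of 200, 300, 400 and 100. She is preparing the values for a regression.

**1. What would most people calculate first, and why does it mislead?**

They would divide the *P. arctica* peak, at 178 bp, by total height and see a fall from 60% to 30%. However, PnAll also amplifies *Fragilariopsis oceanica* at 190 bp. This diatom is common in cold, salty water, so its signal can produce a false salinity response.

**2. Which values belong in the regression?**

She should classify the peaks, then divide by confirmed *Pseudo-nitzschia* signal alone. Here that comes from *P. obtusa* at 147 bp and *P. arctica*. The shares are 600/1,000 and 300/500, both 60%, and each station has two confirmed species. She should report *F. oceanica* separately as 40% of the saltier station's total signal. All these shares describe ITS1 copies rather than cells.

**3. How should she handle 196 bp?**

It stays unassigned because it could represent another polar genus. Including it gives an upper richness of three and a share of 300/600, or 50%. She should fit her full dataset both ways and sequence that product if the conclusion changes.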